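How can a label work properly and still deliver the wrong cells?

Magnetic beads bearing the antibody ACSA-2 are used to collect astrocytes, a type of brain support cell. From juvenile mouse forebrain they also collect many cells of the myelin-forming lineage, probably because some carry the same antigen. Those cells' transcripts then pass for astrocyte transcripts.

The mouse line Ucp1-CreERT2 is used to delete genes in brown fat. It also acts in a few cells of the choroid plexus, a small brain structure that routine organ checks skip. An effect arising there would be credited to fat.

Each tool's reputation rests on a survey that left some cells out.

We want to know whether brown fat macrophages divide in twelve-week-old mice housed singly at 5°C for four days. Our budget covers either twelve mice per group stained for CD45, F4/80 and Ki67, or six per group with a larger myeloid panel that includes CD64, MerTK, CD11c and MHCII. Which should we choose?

The smaller panel lets one marker define a cell type in an altered tissue, where any other bearers will lend that type their behaviour.

| Tool | Intended cells | Also included |
|---|---|---|
| ACSA-2 | Astrocytes | Myelin-lineage cells |
| Ucp1-CreERT2 | Brown fat | Some choroid plexus cells |
| F4/80 in cold brown fat | Macrophages | Monocyte-derived dendritic cells |

Unlike the few choroid plexus cells, these extras may dominate the result. Single-cell transcripts place proliferation mainly in dendritic cells, so more mice would probably just give a more precise overestimate.

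Choose the larger panel, because more Ki67 among F4/80+ cells need not mean that macrophages divide. Exclude eosinophils and monocytes, define macrophages by CD64 plus MerTK, and find dendritic cells among the remainder with CD11c and MHCII. Report each subset's count per depot and cycling fraction. Confirm with a two-hour EdU pulse, and claim macrophage division only if labelling rises with dendritic cells excluded.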